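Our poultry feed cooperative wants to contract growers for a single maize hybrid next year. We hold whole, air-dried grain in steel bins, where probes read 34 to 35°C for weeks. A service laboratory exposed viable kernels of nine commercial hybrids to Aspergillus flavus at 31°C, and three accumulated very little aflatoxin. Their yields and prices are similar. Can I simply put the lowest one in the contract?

Signing now could commit you to a hybrid that is no safer in your bins than a susceptible one. Kernel resistance seen at 31°C can disappear at 35°C, while the mould remains quite capable of contaminating grain. This is documented in very little germplasm, so only testing will tell you about your three.

Order a follow-up with those hybrids and resistant and susceptible checks, incubated side by side at 31°C and 35°C. Specify intact living kernels, matched moisture and timing, one regional isolate, and two runs of at least three replicates. Ask for spore counts as well as toxin, because grain with few spores can be heavily contaminated. Killed kernels at each setting will show whether heat is restraining the fungus itself.

Have log toxin analysed for hybrid, temperature and their interaction. The checks must differ at 31°C, but similar values at 35°C may reflect real failure and belong in the report.

Contract the hybrid whose poorer temperature mean is lowest, or widen the search if none holds up. Since handling damages grain, also request a separate test of kernels nicked over the embryo.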